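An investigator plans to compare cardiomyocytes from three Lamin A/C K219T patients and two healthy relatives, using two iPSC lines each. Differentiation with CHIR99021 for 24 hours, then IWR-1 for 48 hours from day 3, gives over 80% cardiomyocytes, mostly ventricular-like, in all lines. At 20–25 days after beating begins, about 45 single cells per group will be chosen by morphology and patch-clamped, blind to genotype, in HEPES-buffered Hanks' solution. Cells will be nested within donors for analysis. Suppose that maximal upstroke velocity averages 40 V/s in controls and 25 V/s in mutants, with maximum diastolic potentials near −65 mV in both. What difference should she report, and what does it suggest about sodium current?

Maximal upstroke velocity reflects net inward current per unit membrane capacitance. At 25–40 V/s, that is about 25–40 pA/pF, and such upstrokes are mainly driven by sodium current, since calcium-driven ones usually reach only roughly 2–10 V/s. The question is whether mutants could look slower with no sodium current deficit in their working cardiomyocytes.

One possibility is an excess of pacemaker-like cells, which have little Nav1.5 and cannot be reliably excluded by morphology. If these rise at roughly 5 V/s and the other cells at 40 V/s, a little over 40% of the mutant sample would have to be replaced by them to bring the mean to 25 V/s. That fits poorly with mostly ventricular-like cultures in every line and blinded selection. It should also make the mutant diastolic potential less negative and produce an obvious cluster of slow cells. With matched diastolic potentials, this is an unlikely explanation.

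Another possibility is voltage-dependent inactivation. Many sodium channels are unavailable at −65 mV, so a difference of several millivolts could matter. Both groups sit at about the same potential, however, and share the same bath. This partial inactivation helps explain why both are slower than adult myocytes, but does not readily explain the gap between them. Slower diastolic depolarization or a different beating rate could alter availability too, but nothing given indicates that, and takeoff potentials and rates can be checked in the same traces.

She should report that maximal upstroke velocity is 15 V/s lower in K219T cardiomyocytes, a reduction of about 38%, at comparable maximum diastolic potential, with uncertainty taken from the donor-nested analysis. This suggests reduced available sodium current, most plausibly through Nav1.5. It does not mean that sodium current density falls by exactly 38%, and voltage clamp is needed to measure the deficit and distinguish fewer functional channels from altered gating.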